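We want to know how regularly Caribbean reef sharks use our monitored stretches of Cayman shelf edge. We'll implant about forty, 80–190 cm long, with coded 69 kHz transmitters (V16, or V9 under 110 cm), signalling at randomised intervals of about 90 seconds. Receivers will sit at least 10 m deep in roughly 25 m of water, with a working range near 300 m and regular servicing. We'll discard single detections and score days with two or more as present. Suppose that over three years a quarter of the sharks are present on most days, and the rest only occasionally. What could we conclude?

Your receivers record a working tag within range, so it is worth asking what could hide a shark or imitate one. A shark could pass between transmissions, but crossing the full 600 m zone at roughly 1 m/s takes ten minutes, enough for six or seven signals. Even a pass 250 m from the receiver allows three or four. Some glancing or noisy passes will be lost, but making a daily visitor look occasional would require missing nearly all its visits, which is unlikely.

If no sharks were resident, could you still see near-daily presence? A shed tag or dead shark beside a receiver would pass your two-detection rule. However, about ten of forty tags would have to come to rest inside small listening zones to produce your whole result, which is improbable for implanted tags in a fairly robust species. One or two might, and they should stand out as persistent detections at one station with no subsequent movement. Check for that, remembering that reef noise can give even a stationary tag a daily rhythm.

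Silence can also mean a flat battery. V16 tags should cover three years, but V9 tags will probably last roughly one to two, depending on settings. That could misclassify small residents, so calculate each shark's residency over its tag's rated life and the days when receivers were working.

With those routine checks, you could conclude that about a quarter of the tagged sharks show strong, long-term fidelity to the monitored shelf edge, while the rest use those stretches infrequently. Treat the quarter as an approximate minimum for residency around the islands among your tagged animals. The occasional sharks may range widely, but they could equally live just along the wall or below your coverage, so you could not label them transients or emigrants.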